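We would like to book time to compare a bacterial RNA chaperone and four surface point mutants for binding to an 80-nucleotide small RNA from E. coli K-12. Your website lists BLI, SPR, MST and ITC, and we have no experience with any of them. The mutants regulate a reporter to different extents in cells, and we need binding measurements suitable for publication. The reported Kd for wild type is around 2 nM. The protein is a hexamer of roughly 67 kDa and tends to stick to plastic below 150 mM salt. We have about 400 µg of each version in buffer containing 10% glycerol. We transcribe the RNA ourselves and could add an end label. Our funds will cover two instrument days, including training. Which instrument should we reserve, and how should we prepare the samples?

Reserve the BLI, with biotinylated RNA on streptavidin sensors and the protein in solution. It is quick to learn, uses little material and should fit five proteins into two days. SPR is better for very fast kinetics but takes longer to optimize. ITC would consume too much of your protein, and MST is vulnerable to adsorption at low concentrations, though it is a useful fallback if the protein sticks to the sensors.

Gel-purify the RNA and biotinylate one end, removing all free biotin. If your chaperone is Hfq, label the 5′ end, because it binds the 3′ U-rich tail. About 200 pmol is ample. Refold on the day by heating briefly without magnesium, then cooling and adding buffer.

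Start with RNase-free 20 mM HEPES pH 7.5, 200 mM NaCl, 2 mM magnesium chloride, 0.05% Tween 20 and 0.1 mg/mL BSA, and use low-binding plastics. This salt may shift the Kd from the published value, so report mutants relative to your own wild type. Spin the proteins, remeasure their concentrations as hexamer and check A260/A280 for copurified RNA. Your 400 µg is about 6 nmol, which is plenty, and the glycerol becomes negligible on dilution. If possible, confirm beforehand by gel filtration that the mutants remain hexameric.

Use the first morning for training and wild type. Load RNA lightly, starting at 5 to 10 nM, so that hexamers cannot easily bridge neighboring molecules. Try a twofold protein series from 0.5 to 32 nM at 200 µL per well, with 10 minutes of association and 15 of dissociation. Include an RNA-loaded sensor in buffer and RNA-free sensors in protein. That afternoon, scout the mutants up to about 500 nM.

On day two, collect three independent dilution series per protein, budgeting about two trays of fresh sensors overall. Report curves, fits and replicate variation. If the kinetics are biphasic, fit responses that have reached equilibrium. A gel shift in your own lab would provide inexpensive confirmation of the ranking.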